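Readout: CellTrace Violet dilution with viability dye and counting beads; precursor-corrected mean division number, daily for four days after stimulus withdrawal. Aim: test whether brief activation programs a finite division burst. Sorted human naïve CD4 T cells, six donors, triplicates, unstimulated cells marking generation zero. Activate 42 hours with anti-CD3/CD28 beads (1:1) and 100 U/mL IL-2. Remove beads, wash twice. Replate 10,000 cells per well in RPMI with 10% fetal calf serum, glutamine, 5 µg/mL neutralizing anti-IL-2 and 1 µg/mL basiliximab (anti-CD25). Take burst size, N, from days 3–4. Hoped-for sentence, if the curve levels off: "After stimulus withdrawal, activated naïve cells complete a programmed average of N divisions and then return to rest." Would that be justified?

If the cells really count out a burst and then rest, we'd see mean division number rise and flatten, with the cells still alive afterward. What else would flatten it? Running out of dye range could, but you'd see the peaks merging into background. Exhausted medium seems unlikely, since even four divisions gives only 160,000 cells per well. And leftover stimulation would tend to prolong division.

But look at what they're living in. You've washed away IL-2, neutralized what they make and blocked CD25, and there's no IL-7 or other added survival cytokine. Activated T cells deprived like that are prone to stall and die over just these few days. If they die before finishing, or the most divided cells die fastest, the curve can level off at an N set by survival.

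Does precursor correction rescue that? It undoes the doubling at each generation, but it can't restore missing families. The viability dye just means you're averaging over survivors, and six donors could all reproduce the same deprivation. Your counting beads do help, though. Divide each generation's live count by two to the power of its division number and add them up. That total should hold roughly steady if the cells stop and persist, and fall if death is shaping the curve. Even a steady total wouldn't tell us whether they're resting or stalled for lack of support.

So a plateau alone wouldn't justify the sentence. I'd plot that precursor total alongside N, and add a parallel arm with low-dose IL-7 under the same blockade. If the cohort survives, shrinks back toward resting size on scatter and stops at the same N, your interpretation is well supported. Until then, you could say that surviving cells averaged N divisions after withdrawal under IL-2 blockade.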